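## When a partly opened protein makes no droplets

When reconstituting condensates from purified, autoinhibited proteins, consider whether your activating mutation releases every inhibitory contact. The known case is human talin-2 with vinculin in crowded, low-salt solution. Vinculin's head holds its tail through two contacts. Droplets form when both are disrupted, but not when only one is, nor with wild-type vinculin or its talin-binding D1 fragment. The N773A/E775A mutant targets just one contact and will probably fall short. Relying on it could wrongly suggest that the pair cannot condense.

## Why opening vinculin matters

Opening vinculin matters because it allows talin binding, which the droplets require. Full-length vinculin probably also links talin dimers into a network, which would explain why D1 fails. Mutants with one contact intact may simply remain too closed, although the tail mutations described below also remove positive charge, which might itself favour condensation.

## Making and checking talin–vinculin droplets

Use full-length vinculin carrying N773A, E775A, K944Q, R945Q and K1061Q. With full-length talin-2 (carrying L435G to limit cleavage), expect micrometre-sized droplets. Talin-1 gives far less condensate. Label talin rather than vinculin, since SNAP-labelled vinculin can alter condensation on membranes.

One working buffer is 10 mM imidazole pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with 15 mM glucose, 20 µg/mL catalase and 100 µg/mL glucose oxidase. Premix the proteins, dilute into buffer and image after one hour at room temperature.

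Compare the five-mutation vinculin with N773A/E775A at matched salt and two or three protein concentrations. As negative controls, include wild type and the five-mutation protein plus A50I, which blocks talin binding. Droplets in these controls suggest nonspecific condensation or already-open talin; salt can itself open talin and promote condensation. Droplets with N773A/E775A, but not the controls, mean one disrupted contact suffices under your conditions.

## Where the two-contact requirement stops

Don't assume that the requirement carries over to higher protein or crowder concentrations, other buffers, cells or other autoinhibited proteins.

Wild-type vinculin clusters talin-2 on supported bilayers containing 5% PI(4,5)P2, without crowder. It also joins the droplets that talin-2 already forms with excess integrin β1D tail peptide under crowding, though it slightly lowers their total volume.

In those two set-ups, you can keep wild-type vinculin. If vinculin alone must drive talin-2 condensation, use the full-length protein with both contacts disrupted.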